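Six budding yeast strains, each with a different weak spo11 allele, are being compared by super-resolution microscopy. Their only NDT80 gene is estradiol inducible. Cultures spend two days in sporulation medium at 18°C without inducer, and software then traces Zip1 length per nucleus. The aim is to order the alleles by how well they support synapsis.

Synapsis depends on accumulated breaks, roughly break rate multiplied by time in prophase. Withholding Ndt80 stretches that time, probably letting breaks continue. Some severe alleles then achieve some synapsis in nearly every nucleus, while others barely respond. Because the gain depends on the allele, no common factor corrects it, and even the order can change.

It follows that prophase must run its normal course. Use strains with native NDT80, harvest each at its prophase peak, and match stages by Red1 staining. Compare Zip1 tracings among at least 100 Red1-positive nuclei per strain.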